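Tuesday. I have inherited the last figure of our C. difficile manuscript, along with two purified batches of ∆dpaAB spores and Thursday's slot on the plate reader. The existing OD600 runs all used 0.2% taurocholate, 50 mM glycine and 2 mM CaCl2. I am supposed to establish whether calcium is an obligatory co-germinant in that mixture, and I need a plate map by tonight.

These curves fall only when spores both sense germinants and carry out germination. Calcium seems involved in each, with low-micromolar amounts probably serving as a cofactor, though that remains an inference. Chelating my negative could therefore flatten it whether or not the signal matters. I'll simply omit CaCl2 from untreated buffer. Germination there means the signal is dispensable.

Elsewhere I'll run 0–50 µM EGTA, then match the lowest blocking dose with equimolar calcium. I'll infer a trace need only if that calcium restores some germination without stimulating on its own.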